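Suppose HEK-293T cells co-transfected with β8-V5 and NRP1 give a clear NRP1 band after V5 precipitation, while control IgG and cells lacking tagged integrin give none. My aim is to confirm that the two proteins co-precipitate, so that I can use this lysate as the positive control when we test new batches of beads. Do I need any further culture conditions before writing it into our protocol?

No, the co-transfection answers your question.

Extra cultures matter when someone mixes integrin-only cells with NRP1-only cells and takes a blank to mean that binding happens only within one cell. That inference is unsafe because, at least on unquantified blots of this overexpressed pair, the neighbour's NRP1 appears only when the integrin cells also express Nrp1.

You have no negative mix to interpret, and you aren't asking which cell supplied the NRP1. A bead-testing control needs to yield a specific, repeatable band. It serves that purpose whether the proteins met on one membrane, across a contact or in the lysate, so distinguishable orthologues and mixed populations wouldn't change your decision.

Carry on in the ordinary way. Run input alongside the precipitate, retain the IgG and no-bait controls, and probe for V5 to confirm integrin recovery. Keep lysis and washing conditions constant between bead batches. Write that NRP1 co-precipitates with β8 from co-transfected cells, and adopt the lysate as your positive control.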